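Can a sample reveal less because there is too much of it? In nuclear magnetic resonance, a concentrated protein may clump, erasing the signals from its folded core so that it looks unfolded. Dilution with mild detergent can bring them back. Materials that stick to themselves can hide the very property being sought.

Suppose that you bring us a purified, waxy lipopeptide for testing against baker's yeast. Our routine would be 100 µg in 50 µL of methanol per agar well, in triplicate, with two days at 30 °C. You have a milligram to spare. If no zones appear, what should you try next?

This routine judges a sticky substance at one high concentration, where its response may already have fallen away. Your well is like the crowded protein sample, and a missing zone like the missing signals. You could abandon an active compound.

We suggest going down in dose. A hydrophobic peptide can inhibit bacteria at a few micrograms yet give no zone at tenfold more. With yeast this is only a suspicion, and because the cause is unknown, the spectroscopist's detergent is no assured remedy. From the same stock, plate 0.05, 0.5, 5, 50 and 100 µg at constant volume, beside a methanol control. If only the dilutions inhibit, use twofold steps to locate both ends of the active range.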